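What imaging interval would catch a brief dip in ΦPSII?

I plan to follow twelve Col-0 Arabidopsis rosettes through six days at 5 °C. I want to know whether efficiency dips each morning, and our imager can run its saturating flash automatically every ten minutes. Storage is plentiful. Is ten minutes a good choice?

Start hourly. Saturating-pulse readings taken more often are reported to inhibit chilled Arabidopsis substantially, so your dip could partly reflect the measuring. The evidence is preliminary and the cause unknown.

Even hourly needs checking. In the same run, give matched rosettes identical cold and light but no daytime flashes or dark periods. Compare predawn Fv/Fm, final ΦPSII and growth. If the imaged rosettes fare worse, try wider spacing and check again. Use ten minutes only once a ten-minute schedule passes that comparison without a penalty.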